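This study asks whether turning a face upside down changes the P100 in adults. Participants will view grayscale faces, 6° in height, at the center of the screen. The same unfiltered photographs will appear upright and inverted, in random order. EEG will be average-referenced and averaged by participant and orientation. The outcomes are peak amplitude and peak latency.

We will measure the P100 at the conventional sites, O1, Oz and O2. These can be unsuitable when a design includes small, central high-pass faces, which in some labs evoke a negative deflection there during the P100 interval. Such designs call for PO7 and PO8 in all conditions. Here, both conditions use identical unfiltered photographs, and inversion leaves the amount of fine detail unchanged. That reason for moving the electrodes is therefore absent.

As routine quality control, we will view the grand average for each orientation and confirm a positive peak at the three sites. We will then average the three channels and locate the highest local maximum between 60 and 140 ms for each participant and orientation. Picks must precede the N170, and missing peaks will be flagged. Should picks gather at a boundary, we will widen the interval for both orientations and repeat the extraction.

Upright and inverted faces will be compared with two-sided paired t tests on amplitude and latency, reported with mean differences and confidence intervals.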